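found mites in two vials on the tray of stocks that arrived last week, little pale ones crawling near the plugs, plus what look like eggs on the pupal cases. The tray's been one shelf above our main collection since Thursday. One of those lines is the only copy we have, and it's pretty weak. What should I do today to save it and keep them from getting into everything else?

Move the whole tray out of the fly room today, and treat every vial on it as infested. Pale crawlers with eggs on pupal cases are most likely food mites, which spread readily but can be cleared by rapid transfers, so your weak line has a good chance.

Deal with the main collection first, before handling the infested vials:

- Check the nearest stocks under the microscope, especially old vials, plugs and pupal cases, and quarantine anything suspect.
- Wipe both shelves and the tray exteriors with 70% ethanol, and put down mite paper if you have it.

Then work on the new stocks, away from shared CO2 pads:

- Stand the vials in a rack over soapy water, and use tight cellulose acetate or dense cotton plugs.
- Tip adults onto fresh food, then transfer them every day or two for three or four rounds. Mites and their eggs mostly stay behind, so establish the stocks from the last vials.
- Bag and freeze discarded vials for at least two days, and clean or freeze any brushes you use.

For the weak line, throw nothing away. Inspect the adults under brief anesthesia, brush off any riders, and put them on fresh food with a little yeast at about 22 to 25°C. Transfer every two or three days, keeping the original and every later vial separately in quarantine as backups. Ask the sender today whether they can supply another copy.

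If there are too few adults, pick wandering larvae or pupae, clean them with a wet brush under the microscope, and move them to fresh food. If mites persist, dechorionate embryos in 50% household bleach for about two minutes, rinse well and start from those. Avoid miticides on this line, since it may not tolerate them.

Keep the tray quarantined until it has had two clean generations, and check the main collection weekly for a month, discarding old cultures promptly because that is where mites build up.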